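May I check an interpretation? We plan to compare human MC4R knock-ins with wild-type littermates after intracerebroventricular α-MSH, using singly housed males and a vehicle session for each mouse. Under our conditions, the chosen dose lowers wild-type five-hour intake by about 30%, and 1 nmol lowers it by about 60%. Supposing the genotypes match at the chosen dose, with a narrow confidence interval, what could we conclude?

Injection stress is the obvious worry, but your vehicle sessions account for its effect on appetite.

Declaring a receptor normal from one dose also brings masking to mind. Humanized MC4R mice can match wild type at about 200 pmol α-MSH despite responding poorly at 40 pmol. That concealment requires the normal response to be near its maximum, so that a weaker receptor can catch up.

Your dose produces only half the suppression that wild types can reach. It sits on the rising part of the curve, where a substantial loss of potency would leave the knock-ins eating noticeably more.

Go ahead as planned. A close match would support comparable α-MSH sensitivity for feeding suppression in these males. Report the genotype difference with its interval, and state that the dose was roughly half maximal.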